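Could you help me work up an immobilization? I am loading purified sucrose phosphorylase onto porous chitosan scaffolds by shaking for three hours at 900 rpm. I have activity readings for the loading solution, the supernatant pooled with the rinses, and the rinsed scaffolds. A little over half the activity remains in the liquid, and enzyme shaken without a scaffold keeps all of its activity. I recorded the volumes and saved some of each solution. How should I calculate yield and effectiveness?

The usual approach counts all activity missing from the liquid as bound enzyme. Its flaw is that shaking with a scaffold can inactivate enzyme that stays dissolved. Your control cannot reveal this because it contains no scaffold. When little binds, the error can roughly double the yield and halve the effectiveness, so base both numbers on protein.

1. Shake a scaffold in enzyme-free buffer and rinse it as before. Use that liquid to blank the protein assay.
2. Inspect your saved solutions for precipitate, since precipitated protein would be counted as bound.
3. Assay protein in replicate. Multiply by the volumes to get total milligrams in the loading solution, P₀, and in the supernatant plus rinses, P₁.
4. Express the matching activities as total units, A₀ and A₁. The scaffolds' total activity, A_obs, must come from the same assay conditions.
5. Compare the specific activities a₀ = A₀/P₀ and a₁ = A₁/P₁. Binding alone leaves them equal, so a drop beyond replicate error indicates inactivation in solution.
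6. Calculate **yield = (P₀ − P₁)/P₀**.
7. Calculate **effectiveness = A_obs/[(P₀ − P₁) × a₀]**.
8. Report (A₀ − A₁)/A₀ only as an apparent yield. If you cannot get protein data, treat it as an upper bound, and treat A_obs/(A₀ − A₁) as a lower bound on effectiveness.

If specific activity has fallen, try slower shaking. Compare units per gram of scaffold before switching, because faster shaking may still give the more active catalyst.

This plan requires nearly pure enzyme. In a crude extract, selective binding can legitimately put activity yield above protein yield. The twofold figure also rests on limited evidence, and the suspected cause, denaturation at the solid surface, is unproven. Step 5 will show whether your own system is affected.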